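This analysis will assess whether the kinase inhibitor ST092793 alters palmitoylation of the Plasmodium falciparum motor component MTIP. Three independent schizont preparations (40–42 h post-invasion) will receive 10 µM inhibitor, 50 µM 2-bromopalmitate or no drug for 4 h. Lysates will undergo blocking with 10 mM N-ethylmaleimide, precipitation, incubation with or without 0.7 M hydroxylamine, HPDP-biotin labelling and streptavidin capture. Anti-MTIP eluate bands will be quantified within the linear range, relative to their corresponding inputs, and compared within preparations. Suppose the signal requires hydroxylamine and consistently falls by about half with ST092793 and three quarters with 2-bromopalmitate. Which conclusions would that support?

Let's start with what makes a band: MTIP is captured when hydroxylamine exposes a thioester-protected cysteine for biotinylation. Without acylation, we would see only background, similar with and without hydroxylamine. Incomplete blocking would also show in both lanes. Could MTIP instead ride along on a palmitoylated partner such as GAP45? The usual precipitation and SDS resolubilisation dismantle that complex, making this unlikely.

Next, could we simply have less MTIP? We would need a twofold loss that escaped normalisation. Any drug-induced fall in abundance also lowers the corresponding input, so it cancels. Hydroxylamine exposure is the same across drug groups, so losses there should cancel too. If palmitoylation were unchanged, we would see unchanged eluate-to-input ratios, even with fainter bands.

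We can therefore conclude that MTIP is S-acylated, most likely palmitoylated, and that four hours of ST092793 roughly halves the acylated fraction recovered. The larger fall with 2-bromopalmitate supports that reading and shows that the assay responds as expected. We have not established absolute occupancy or the mechanism: the inhibitor could act through kinase signalling, another target or slowed schizont maturation, so this does not show that MTIP phosphorylation directly controls its palmitoylation.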